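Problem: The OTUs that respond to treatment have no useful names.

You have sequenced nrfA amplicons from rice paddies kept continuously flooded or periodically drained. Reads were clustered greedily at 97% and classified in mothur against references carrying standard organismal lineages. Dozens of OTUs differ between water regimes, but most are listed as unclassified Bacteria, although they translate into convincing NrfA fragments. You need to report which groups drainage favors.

Rewrite the reference taxonomy so that every rank carries the gene's clade: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. The clades of nrfA cut across phyla, so an OTU's closest references can have conflicting lineages. With ordinary labels, their bootstrap votes agree only on Bacteria. With prefixes, they can agree on a clade.

Take clade membership from published assignments or a protein tree, separately for each gene copy and never from the organism's name. Mark ambiguous copies unassigned. Include environmental clones within clades, padding the empty ranks, as they may be your paddy sequences' nearest relatives.

Rerun classify.seqs with a starting cutoff of 50, which means bootstrap support rather than percent identity. Report the clade and the deepest taxon that passes.

To verify the repair, classify against identical references with and without prefixes and compare the fractions assigned at each rank. This does not establish accuracy, so also test held-out references and place key OTUs on the tree.

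Greedy clustering can further coarsen names and hide drainage effects. Rebuild the OTUs with OptiClust at 97% before finalizing the comparison.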